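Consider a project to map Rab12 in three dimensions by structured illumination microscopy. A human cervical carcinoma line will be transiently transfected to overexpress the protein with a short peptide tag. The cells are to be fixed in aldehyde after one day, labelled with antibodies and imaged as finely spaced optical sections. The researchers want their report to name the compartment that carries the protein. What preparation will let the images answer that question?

Start with what contributes to each point in the image:

signal = soluble Rab12 + membrane-bound Rab12 + background.

Aldehyde immobilizes both forms, and the antibody recognizes both. Finer resolution does not tell it which is which. Diffuse staining therefore cannot establish that the membrane term is zero. In HeLa cells, Rab12 carrying HA at either terminus looks diffuse after direct fixation, whereas removing the cytosol first leaves a Golgi pattern. Agreement between laboratories is incomplete, so test for this with your own line and tag.

The procedure follows from four requirements.

1. The soluble term must be reduced while it can still move. Begin with live cells, washed twice in 20 mM HEPES at pH 7.2 with 110 mM potassium acetate and 2 mM magnesium acetate.
2. The surface must open while organelles stay largely whole. Dilute digitonin favours the cholesterol-rich plasma membrane, so use 40 µg/mL in this buffer, on ice, for 5 minutes.
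3. Released protein must be carried off. One workable sequence is a buffer rinse, 5 minutes in 5× buffer and another normal rinse. Run a sample with normal-strength rinses only, as the stronger buffer may add nothing.
4. The remainder must be identified. Fix now, and label both the tag and a Golgi marker.

Each term needs a control. Loss of soluble GFP verifies washout, untransfected cells supply the background, and directly fixed cells preserve the original sum. Matching Golgi staining in dim, directly fixed cells supports a membrane term that existed beforehand.

Given marker overlap, the report can safely say, "Tagged Rab12 is found at the Golgi after extraction, likely reflecting a pool obscured by soluble protein." Writing "Rab12 resides only on the Golgi in living cells" would overreach, since extraction might add Rab12 there or remove it elsewhere.

Image both preparations, and if the Golgi pattern is lacking in either, obtain live or endogenous images before naming the compartment in intact cells.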